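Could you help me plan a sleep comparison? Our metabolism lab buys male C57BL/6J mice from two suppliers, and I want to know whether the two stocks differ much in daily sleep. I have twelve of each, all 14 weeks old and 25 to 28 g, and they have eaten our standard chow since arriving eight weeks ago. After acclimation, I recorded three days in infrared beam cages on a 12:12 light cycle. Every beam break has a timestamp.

A hasty result would get sleep wrong by counting every brief pause as a nap, or by pooling day and night and hiding a shift in timing. The usual rule, applied by light phase, deals with both.

First consider whether that rule suits your animals. In diet-induced obesity, beam scoring can erase extra sleep that EEG detects, and after a recent diet change, sleep can shift without a matching shift in activity. Those comparisons need EEG/EMG. Your mice all weigh 25 to 28 g and have eaten the same chow for eight weeks. In healthy lean mice like these, beam scoring agrees with EEG about 90% of the time, so go ahead.

1. Check the records for blocked beams and logging gaps. Exclude those periods and any cage servicing, using the same rules for both stocks.
2. Find the interval between each beam break and the next.
3. Score every interval of at least 40 seconds as sleep, counting its full length. Score the remaining time as wake.
4. Sum each mouse's sleep by light phase, dark phase and two-hour bin. Split intervals that cross a boundary only after scoring them.
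5. Average the three days within each mouse, so that your sample size is twelve per supplier.
6. Compare daily totals with Welch's t-test, and give the difference in minutes with its 95% confidence interval.
7. Examine timing with a mixed model containing supplier, phase and their interaction, with mouse as a random effect. Plot the two-hour profiles alongside it.

Report the outcome as sleep estimated from inactivity, and state the cutoff, diet and body weights. Your existing recordings are suitable for finding a sizeable difference between these stocks.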